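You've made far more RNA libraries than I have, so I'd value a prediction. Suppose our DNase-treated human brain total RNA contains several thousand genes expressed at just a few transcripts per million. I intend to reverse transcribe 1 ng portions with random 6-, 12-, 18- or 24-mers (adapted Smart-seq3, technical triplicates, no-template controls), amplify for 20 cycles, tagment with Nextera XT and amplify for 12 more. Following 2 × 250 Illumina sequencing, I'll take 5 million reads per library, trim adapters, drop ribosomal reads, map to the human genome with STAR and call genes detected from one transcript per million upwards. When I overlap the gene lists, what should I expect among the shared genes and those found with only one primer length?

Let's count first. In 1 ng, one transcript per million means roughly tens of molecules. Tube walls and bead cleanups lose some material, reverse transcription captures a fraction, and PCR and tagmentation skew the survivors. After dropping ribosomal reads, we may have under a million left, so rare genes get a few reads or none.

Could the extra genes be alignment artefacts? Long random primers tolerate mismatches and can form dimers, but they still copy real RNA beyond the priming site. Dimers mostly disappear during cleanup, trimming and mapping, and long inserts map reliably. We might misassign some pseudogenes, but hardly thousands of genes.

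What else do the reagents bring? DNase can leave DNA fragments, its heat inactivation can nick RNA, and enzymes carry traces of bacterial nucleic acid. However, all portions share the same treatment, residual DNA should be minor, and bacterial sequences rarely map to human. Our blanks check for reagent contamination.

So we should expect a large shared core of moderately and highly expressed housekeeping, neuronal and glial genes. Genes unique to one length will mostly be real, low-abundance brain transcripts near the threshold, often missing from some replicates. The most efficient primer will collect more of them, but uniqueness will usually reflect sampling rather than exclusive priming.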